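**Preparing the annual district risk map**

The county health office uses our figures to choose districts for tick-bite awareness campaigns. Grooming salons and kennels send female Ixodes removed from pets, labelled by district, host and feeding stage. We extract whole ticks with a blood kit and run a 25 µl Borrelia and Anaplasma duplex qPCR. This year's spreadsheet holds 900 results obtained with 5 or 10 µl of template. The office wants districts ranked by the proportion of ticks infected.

1. Hold the ranking until the negatives are verified. Pet-derived ticks, flat ones included, can give extracts that silently block amplification, so a district could look safer merely because more of its reactions failed.
2. Pick 40–50 negative extracts representing every host and feeding stage. The effect is not seen in all laboratories, so we must look for it here.
3. Put both targets in the master mix, and test each extract at 2, 5 and 10 µl with a spike-only control. The targets can differ in susceptibility.
4. Tally missing curves for each target, and also review Cq. Failure is usually total, so normal Cq values elsewhere offer no reassurance.
5. Adopt 2 µl if nothing fails there, and otherwise go lower. A clean set of n bounds the failure rate at roughly 3/n with 95% confidence.
6. Rerun all larger-volume negatives in duplicate at that volume, even where the other organism was detected. Do not simply scale up prevalence, because selected negatives overrepresent inhibition.
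7. Rank districts from the updated calls, showing confidence intervals because small samples give unstable ranks.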